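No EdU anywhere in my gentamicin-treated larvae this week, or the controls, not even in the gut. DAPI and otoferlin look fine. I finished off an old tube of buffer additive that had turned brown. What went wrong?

The brown additive is almost certainly the culprit. It is the reducing agent that keeps copper in the form the click reaction needs, and once it oxidizes you get no signal anywhere, while DAPI and antibodies work normally.

Your larvae are probably rescuable, because the EdU is still in their DNA. Unmount them if necessary, wash three times for 10 minutes in PBS with 0.5% Triton, and repeat the click for an hour in the dark with new additive. If you have none, dissolve sodium ascorbate at 20 mg/ml in water (about 100 mM) just before use and add it as a tenth of the reaction volume. Add it last, and use the cocktail within 15 minutes.

Try two or three controls first and look at the gut, ideally alongside spare fixed larvae from a batch that worked. If only the old batch lights up, this week's EdU pulse failed, so check the stock and dilution and repeat the labeling. If neither does, replace the dye azide and copper, and keep sodium azide and EDTA out of the washes before the click.

Freeze the new additive in single-use aliquots at -20°C, dilute it on the day, and discard any that turn distinctly yellow or brown.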